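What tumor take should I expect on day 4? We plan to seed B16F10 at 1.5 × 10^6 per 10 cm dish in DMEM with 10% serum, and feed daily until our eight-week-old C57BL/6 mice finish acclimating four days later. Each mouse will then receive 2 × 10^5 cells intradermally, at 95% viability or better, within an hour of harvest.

Your cells will be kept waiting on someone else's timetable. A wait changes living things in ways that can persist afterwards and escape the usual readiness test. Yeast held longer in slow continuous culture can survive less well when later shifted to near-zero growth, although it had reached nominal steady state. Nobody knows why.

Here the wait is four days in a dish that can reach 80% confluence in one, and feeding adds no space. Overgrown B16F10 darkens, becomes dendritic and forms tumors less well, probably by entering a slower, differentiated state that trypan blue misses. Expect smaller or missing tumors, though I can't say how many.

Time the seeding from the injection date, and stay below 80% confluence, about 6 × 10^6 cells per dish, at every passage. Add dishes if you need more cells. Accept gray-to-white pellets, and don't take black as normal for a melanoma: discard that culture and thaw another vial, however good its viability. With cells handled this way, over 90% of mice should have a tumor exceeding 2 mm on day 4, with most measuring 2–4 mm.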